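A small tracer injection into the descending fibres of a newborn mouse's brain misses the earliest-born cortical neurons. Anyone who assigns all untraced cells to the other class, which projects within the forebrain, can get the birth order backwards. That class needs its own label.

I also read about deleting an NMDA receptor gene in interneurons with Htr3A-Cre. Many cells that light up as targeted keep their receptor currents, for unknown reasons, and pooling them shrinks the effect. Both tools reach only some of their targets, so a supposedly uniform group is mixed.

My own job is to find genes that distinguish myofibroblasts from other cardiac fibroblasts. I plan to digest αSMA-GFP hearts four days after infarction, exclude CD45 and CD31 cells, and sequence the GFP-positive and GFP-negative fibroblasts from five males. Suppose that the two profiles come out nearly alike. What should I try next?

I would be trusting a label to find every member of a class, and any that it skipped would pull my comparator towards my test group. Dark myofibroblasts are my untraced neurons, and pooling them would flatten real differences, as the receptor escapers do. I might wrongly decide that activation changes little.

Waiting doesn't cure the receptor deletion, but it does help this line. At day 4, about nine in ten green cells contain αSMA, yet roughly 80% of αSMA-positive cells are dark, probably because GFP trails the protein. By day 10, purity and sensitivity both exceed 90%.

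So my early negatives can't stand for αSMA-negative cells. To keep day 4, I'll fix and permeabilize, stain αSMA with RNase inhibitors present, and sort on the antibody, excluding green cells from the negatives. That workflow is unproven here, so I'll pilot RNA quality. If it fails, I'll validate day 10 by co-staining and accept a later stage of repair.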